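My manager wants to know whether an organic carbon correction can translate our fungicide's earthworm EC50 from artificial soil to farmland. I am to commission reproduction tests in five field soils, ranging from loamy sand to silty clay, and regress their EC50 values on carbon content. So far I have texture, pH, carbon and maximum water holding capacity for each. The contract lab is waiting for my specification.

Above all, I must specify equal matric potential, matching artificial soil at 55% of capacity, about pF 1.6 (−40 hPa). The lab should measure each soil's retention curve and water it to that suction, even if this takes 65–80% of capacity. Their default 40–60% could leave fine soils around −1,600 hPa or drier, suppressing reproduction, and my regression might credit carbon with the effects of drought. Since the target has only been tried in few soils, I'll check that controls breed comparably before fitting anything.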